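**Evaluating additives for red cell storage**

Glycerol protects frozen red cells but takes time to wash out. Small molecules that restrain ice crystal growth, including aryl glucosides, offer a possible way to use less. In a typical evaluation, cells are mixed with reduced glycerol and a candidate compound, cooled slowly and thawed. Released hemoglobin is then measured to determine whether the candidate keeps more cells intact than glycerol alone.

Begin with ten minutes of room-temperature contact before cooling. Although prompt freezing seems sufficient for an agent aimed at ice, cold or omitted incubation turns 110 mM β-PMP-Glc from protective to harmful, leaving integrity roughly 10–20 percentage points under the control. Halving the dose can also cause harm, so partial treatment need not confer partial protection. Timing evidence is confined to this compound. For each candidate, compare 0, 5, 10 and 30 minutes, warm and cold, against matched glycerol controls, vary the dose both ways, and choose by post-thaw integrity.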